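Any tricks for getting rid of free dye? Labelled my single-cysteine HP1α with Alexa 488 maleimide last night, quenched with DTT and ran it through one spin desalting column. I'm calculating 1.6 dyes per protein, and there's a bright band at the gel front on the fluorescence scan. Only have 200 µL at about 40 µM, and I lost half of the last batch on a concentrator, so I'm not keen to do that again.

Run it through a second, fresh spin desalting column. One pass often leaves enough free dye to give a ratio like yours, and you won't need to concentrate afterwards.

1. Choose a 7 kDa cutoff column rated for 200 µL, or split the sample between two 0.5 mL columns. Those usually take only about 130 µL, and overloading lets dye through.
2. Equilibrate with three washes of storage buffer containing 150 to 300 mM NaCl to limit sticking.
3. Load slowly onto the centre of the resin, since liquid running down the side escapes separation. Collect in a low-binding tube and expect roughly 80 to 90% recovery.
4. Repeat the gel, keeping the front on it, and remeasure the ratio. Subtract 0.11 times A495 from A280 before calculating protein, and use about 72,000 per molar per cm for the dye. You want a nearly blank front and no more than about one dye per protein.

If the front is still bright, dialyse overnight in a 10 kDa microdialysis cup against 500 mL, cold and dark, with one buffer change. Dye removal resin is quicker but can cost more protein.

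If the front is clean but the ratio stays high, check the protein concentration against unlabelled HP1α on a Coomassie gel. If that agrees, suspect lysine labelling, and label the next batch for two hours at pH 7.0.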